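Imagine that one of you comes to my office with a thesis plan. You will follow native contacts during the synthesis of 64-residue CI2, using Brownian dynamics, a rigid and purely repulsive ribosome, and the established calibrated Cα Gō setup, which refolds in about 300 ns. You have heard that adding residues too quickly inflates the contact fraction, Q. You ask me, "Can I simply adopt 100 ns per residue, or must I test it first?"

What catches my attention is that your protein, dynamics and ribosome are the very ones for which that interval is known to work. So yes, you can adopt it without a preliminary test. Going to 1,000 ns per residue would cost ten times as much and leave the profile essentially unchanged.

Going the other way is a different matter. You might think that 10 ns per residue would merely give the chain less opportunity to fold. In fact, it gives excess native contacts during synthesis, and you could write a whole chapter about cotranslational structure that your growth rate created.

When would I ask for a test? I would want one for faster growth, or for a change of protein, friction, tunnel geometry or insertion method. Then you would compare mean Q at each length from about 50 production runs with about five runs at a tenfold longer interval.

Your plan changes none of those things. Keep the calibrated energies, set the interval to 100 ns, and start production.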